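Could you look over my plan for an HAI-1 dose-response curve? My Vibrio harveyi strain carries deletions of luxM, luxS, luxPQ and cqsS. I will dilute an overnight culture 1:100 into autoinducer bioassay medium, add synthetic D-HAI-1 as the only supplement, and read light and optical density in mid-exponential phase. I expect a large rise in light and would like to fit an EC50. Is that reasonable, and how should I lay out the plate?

Go ahead and titrate HAI-1 by itself, because your luxPQ and cqsS deletions leave LuxN as the only one of the three autoinducer receptors. A large response is a reasonable expectation.

The concern with such plans arises in luxM luxS cells that retain all three receptors. Early in growth they have no AI-2 and probably little CAI-1, so two empty receptors keep phosphorylating the shared relay. HAI-1 alone can then give only about 0.1% of the light that AI-2 gives, even though it can double a low-dose AI-2 response. Bright late readings in those cells may include help from accumulated CAI-1. Your strain has neither of those other receptors, so that ratio does not apply and you need no second signal.

Run an ordinary curve:

1. Prepare threefold dilutions of D-HAI-1 from 10 µM down to below 1 nM, with equal solvent in every well.
2. Include vehicle wells and cell-free blanks, and run each condition in triplicate.
3. Inoculate at 1:100 and read at the same mid-exponential density each time, keeping the brightest wells within the detector's linear range.
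4. Calculate R = (light − blank)/optical density.
5. Fit R = bottom + (top − bottom) × c^h/(EC50^h + c^h), where c is concentration and h is the slope coefficient.
6. Confirm that the data reach both plateaus, and extend the dilutions if they do not.
7. Repeat with independent cultures, and report the EC50 with its confidence interval, the genotype and the read time.

Reported signal strengths are mixed across laboratories, so check the size of your response by comparing vehicle with the top dose on the first plate. Once that window is clear, you can interpret the curve in the usual way, as this strain's response to HAI-1.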